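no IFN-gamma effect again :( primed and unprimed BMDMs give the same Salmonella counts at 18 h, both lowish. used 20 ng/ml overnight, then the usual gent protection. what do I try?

I'd first lower the gentamicin and check that Salmonella can grow in your unprimed cells. With both counts lowish, there may be no growth for IFN-gamma to restrict. Your 20 ng/ml overnight should be plenty.

Gentamicin reaches intracellular bacteria by pinocytosis during long incubations, so if you leave 50 to 100 µg/ml on throughout, that is my leading suspect. Use it for only 30 to 60 minutes, wash three times, then compare 10 µg/ml with antibiotic-free medium. Even the low dose may reduce counts, though how much is uncertain for bacteria in vacuoles. Salmonella regrows quickly outside cells, so plate the supernatants too, and shorten that comparison if their counts approach those of the lysates.

If gentamicin isn't the cause, look next at macrophage death. Late-log, SPI-1-induced Salmonella triggers rapid pyroptosis, exposing the bacteria to gentamicin. Use a stationary overnight culture, opsonise in 10% normal mouse serum for 20 minutes and infect at an MOI of 5 to 10 for 30 minutes.

Your unprimed cells could also be restrictive already. Check the mouse background, since functional Nramp1, as in 129 mice, limits growth, whereas C57BL/6 and BALB/c are more permissive. Mycoplasma or endotoxin can preactivate cells, so test suspect cultures and swap suspect serum or L929 supplement. Wash out pen/strep at least a day ahead. Finally, the cytokine may be inactive. Use a fresh aliquot stored with carrier protein, and confirm that it is mouse IFN-gamma, because human won't work.

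To separate these in one experiment, compare primed and unprimed cells under your current and revised conditions, plating at 2 and 18 hours. Inspect the monolayers and measure LDH release early and late. Low 2 hour counts suggest poor uptake or early death, while good uptake with flat counts and intact cells suggests gentamicin or restrictive macrophages. Compare the 18 to 2 hour ratios, because priming can change uptake and hide an effect.

Save the 18 hour supernatants for a Griess assay. Primed, infected cells should make clearly more nitrite, and if they don't, check phospho-STAT1 after 30 minutes of IFN-gamma. If priming works but growth stays flat, try your bacteria in RAW264.7 cells, which usually allow more replication. Failure there too calls for a fresh wild-type stock.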